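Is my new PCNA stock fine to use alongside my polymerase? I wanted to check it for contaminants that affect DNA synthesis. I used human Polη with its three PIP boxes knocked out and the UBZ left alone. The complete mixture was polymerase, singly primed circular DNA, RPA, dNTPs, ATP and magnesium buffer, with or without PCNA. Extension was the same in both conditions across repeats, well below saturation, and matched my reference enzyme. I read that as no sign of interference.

Yes, your reading is right. This mutant does extend less when RFC loads PCNA or monoubiquitinated PCNA onto RPA-coated primed DNA, apparently because the loaded ring obstructs the primer end. In that assay, equal lanes would call for a check of loading.

Your mixture has no RFC, however, and a circle offers no free end for PCNA to slide onto. The clamp stays in solution, so unchanged extension is what you should expect. Compare the lanes directly, as you did, record that the stock showed no interference under these conditions, and carry on.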